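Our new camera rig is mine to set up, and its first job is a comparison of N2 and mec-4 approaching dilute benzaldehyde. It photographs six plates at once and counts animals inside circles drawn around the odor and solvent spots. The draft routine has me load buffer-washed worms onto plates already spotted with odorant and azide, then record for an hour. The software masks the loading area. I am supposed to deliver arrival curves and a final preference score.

The camera's time zero has to mean the same thing for both strains. After a wash, mec-4 animals stay bunched for around 15 minutes. Their arrival curves would include that lag, and they would navigate an older gradient than N2. Masking the loading area fixes neither problem, and sliding the curves along the time axis cannot give them the same gradient.

I will load all six plates without odorant or azide, blot, and watch the live image for 15 minutes. If a pilot shows lingering clumps, every strain gets a longer wait. Then I will add 1 µL each of odorant and solvent at opposite spots and call that time zero. At five minutes, each spot gets 1 µL of 1 M azide. That interval is a practical choice and has not been optimized.

I will record for 150 minutes, checking that the lamps leave the agar at 18–22°C. The final score will be (odor − control) / (odor + control), counting only paralyzed animals in equal circles. I will also export the fraction trapped and run solvent-only plates to check for side bias.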